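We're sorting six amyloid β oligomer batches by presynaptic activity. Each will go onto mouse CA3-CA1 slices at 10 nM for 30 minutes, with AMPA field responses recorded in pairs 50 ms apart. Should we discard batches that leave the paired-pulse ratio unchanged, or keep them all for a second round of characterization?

Your pass mark rests on one number that a sample could influence by two routes. When those routes oppose each other, an active sample can score like a blank.

Greater release pulls the ratio down, while desensitization of resting AMPA receptors may push it up, so you could throw away good batches. This masking hasn't been replicated, and labs disagree about desensitization's normal contribution, so check it on your rig.

Keep all six, because an unchanged ratio can't certify that release is unchanged. Make the second round FM1-43 unloading against vehicle, and sort on that. Hold the concentration fixed, as release can rise at 10–20 nM yet fall at 400 nM. Back this up with pairs recorded in 100 µM cyclothiazide, which blocks desensitization, for both vehicle and oligomers. Time-matched slices without cyclothiazide will separate its effect from drift.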